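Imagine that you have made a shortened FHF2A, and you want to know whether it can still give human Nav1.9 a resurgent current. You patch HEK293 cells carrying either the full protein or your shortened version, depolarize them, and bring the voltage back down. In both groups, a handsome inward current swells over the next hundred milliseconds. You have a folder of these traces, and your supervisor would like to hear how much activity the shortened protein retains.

Before you answer, ask what the channel does alone. It makes that same swelling current with no FHF at all. Measure it, and a dead construct could look fully active. The resurgent current you want comes much sooner, cresting at about two milliseconds and then fading.

Could you call the late level a baseline and take it away? No, because it had barely begun at two milliseconds. You would remove current that was not yet flowing, and a working construct could look dead.

So here is what you do. From −120 mV, go to +30 mV for 20 ms, then come down for 100 ms, covering +10 to −100 mV in 5 mV increments. Include cells with no FHF or a B-type FHF. Normalize, superimpose, and look for an early bump that those cells lack. Expect it to be biggest around −85 mV.

Next, choose one measuring interval for everybody. Open it when the control tails are nearly gone, and close it before the swell. Opening at 4 ms works, though it costs roughly 20 percent at −70 mV, so sooner is better if the tails allow. Take the greatest leak-subtracted inward current there as a percentage of the transient peak near −30 mV. Compare your constructs on that number.

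Then stay repolarized for a full second. The bump should vanish and the swell remain. Plot what remains against voltage, alongside activation times availability times driving force. Measure those curves for each construct, because A-type FHFs can move availability about 10 mV positive. A match suggests window current, although that remains an inference, and it gets its own graph.

If you need a positive control, use 1 mM intracellular A-type FHF N-terminal peptide, since Navβ4 peptide fails here at 200 µM. And if you leave room temperature or fluoride internal solution, check the timing again.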